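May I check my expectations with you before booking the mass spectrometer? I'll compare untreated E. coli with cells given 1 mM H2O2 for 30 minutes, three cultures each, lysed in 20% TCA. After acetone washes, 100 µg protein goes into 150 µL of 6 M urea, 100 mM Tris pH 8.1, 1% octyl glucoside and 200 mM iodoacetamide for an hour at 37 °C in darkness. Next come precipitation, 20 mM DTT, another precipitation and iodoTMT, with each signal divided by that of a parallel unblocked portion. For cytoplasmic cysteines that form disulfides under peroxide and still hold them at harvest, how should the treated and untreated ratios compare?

The ratio follows from which cysteines remain available for tagging. TCA rapidly denatures enzymes and protonates thiols, preserving the state at harvest. Iodoacetamide then caps free thiols, while disulfides survive until DTT opens them for iodoTMT. The blocked portion therefore reports reversibly oxidized cysteine, and the unblocked portion reports the total reducible and free pool.

Incomplete blocking would make reduced cysteines appear oxidized. However, 150 µL of 200 mM iodoacetamide supplies 30 µmol, against roughly 10–20 nmol of cysteine in 100 µg of protein, an excess of more than a thousandfold. Urea and detergent expose buried sites, and at pH 8.1 and 37 °C the reaction half-life should be of the order of seconds to a minute. Residual TCA could slow it, but the acetone washes and 100 mM Tris make a large pH drop unlikely. Hiding a substantial response would require a large fraction of thiols to escape for the whole hour, whereas a small background is the most that is likely.

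Air oxidation or disulfide exchange could also occur as the pellet returns to alkaline pH. Because it dissolves directly into concentrated iodoacetamide, capping should outcompete these reactions at most sites, and any slight air oxidation would affect both groups.

The treated ratios should be higher than the untreated ratios for these cysteines. Untreated values should generally be low, because thioredoxin and glutaredoxin systems keep the cytoplasm reduced. Treated values should rise roughly in line with the fraction in disulfides at harvest, approaching one only for nearly complete oxidation with comparable recovery of both portions. The plan supports that expectation as it stands.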